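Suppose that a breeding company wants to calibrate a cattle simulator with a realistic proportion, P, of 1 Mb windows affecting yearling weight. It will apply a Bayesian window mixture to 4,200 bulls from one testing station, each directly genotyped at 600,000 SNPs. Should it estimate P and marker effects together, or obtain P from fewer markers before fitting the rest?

Imputation error, a familiar concern with dense panels, can be dismissed because every bull is directly genotyped. Notice instead that an inclusion rate must be learned where explanatory variables dwarf the sample. Abundant variables can probably explain enough noise to make inert groups seem active.

The groups here are windows, and joint estimation with a common variance may include almost all of them. The simulator would then scatter causal loci too widely in every breeding scheme it tested. With window-specific variances, it would simply inherit something close to the analyst's starting value.

The company should work in two stages. It first estimates P with a common variance on about 50,000 evenly spaced SNPs, expecting ten per included window and starting chains at 0.04 and 0.4. Because the method is unproven on real traits, it also checks recovery of a known P on these genotypes. The posterior mean then goes into the simulator, and is held fixed when effects are fitted at full density.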